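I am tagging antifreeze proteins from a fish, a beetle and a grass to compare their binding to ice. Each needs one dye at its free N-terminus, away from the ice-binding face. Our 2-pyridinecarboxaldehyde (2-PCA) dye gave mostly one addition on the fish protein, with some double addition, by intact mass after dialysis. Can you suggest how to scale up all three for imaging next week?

Screen several 2-PCAs and a triazolecarbaldehyde on each protein before scaling up, because selectivity and stability vary with the pairing. Compare intact masses before and after dialysis. Your persistent double addition makes even the singly labeled fish protein suspect, since 2-PCAs can attach beyond the terminus and lysines, though nobody knows how often. Map that dye by digestion and tandem mass spectrometry, or switch reagents. Then monitor retention under dialysis for a week at storage and imaging temperatures, and choose for each protein whatever preserves the most correctly placed single dye.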